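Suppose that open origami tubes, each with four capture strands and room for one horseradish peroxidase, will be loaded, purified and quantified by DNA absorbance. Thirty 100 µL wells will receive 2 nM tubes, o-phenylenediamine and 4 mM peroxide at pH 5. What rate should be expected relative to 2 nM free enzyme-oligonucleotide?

Room for one catalyst does not guarantee one catalyst's worth of activity. A support is counted whether filled or not, and may also change how its occupant works. Treating these tubes as free enzyme therefore risks thirty underdeveloped wells.

Such tubes can give about a fifth of the free rate, and less with tetramethylbenzidine. How much of that reflects vacancies is unknown. Other laboratories' results point the opposite way, with highly loaded closed cages capable of 9–10 times the free turnover on ABTS at pH 7.5. The discrepancy is unexplained.

A fivefold shortfall is thus a planning scenario, which would mean 10 nM tubes and 30 pmol instead of 6. Obtain the real figure before committing material. Assay tubes at 0.1 to 40 times the reference concentration in the intended mixture, adding non-capturing origami to the free conjugate. Calculate r, the initial rate per mole of tubes over that per mole of conjugate, and use 2/r nM.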